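A strong change can vanish when added to things that behave differently. I have been reading about two examples.

In blood vessel cells, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane. Grinding up whole cells mixes in active Rho from elsewhere, and DLC1 seems to do nothing.

Under alternating current stimulation, some neurons fire at two opposite points in each cycle. The standard timing score sets one burst against the other, so a tightly driven cell seems indifferent.

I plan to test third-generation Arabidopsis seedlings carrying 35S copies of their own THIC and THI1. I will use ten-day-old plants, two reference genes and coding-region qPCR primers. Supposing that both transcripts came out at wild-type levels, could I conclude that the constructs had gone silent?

My assay also merges two sources, so either could hide the other. Native RNA would dilute the transgenic signal, like the Rho elsewhere, and by falling it could offset it, like the opposite burst. I might declare a productive line dead.

So I could not. These double lines can have normal totals with over ten times the usual free thiamin, probably through repression of both native genes, although only THIC has a riboswitch. I will assay a transcribed stretch unique to each construct, using wild type as the negative control, and quantify thiamin and its two phosphates separately. I will suspect silencing only if transgene RNA is absent and the metabolites resemble wild type.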